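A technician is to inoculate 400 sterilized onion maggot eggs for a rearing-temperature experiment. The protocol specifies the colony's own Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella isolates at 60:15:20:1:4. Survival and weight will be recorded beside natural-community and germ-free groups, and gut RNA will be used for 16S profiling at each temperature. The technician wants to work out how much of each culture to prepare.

The ratio is already written into the protocol, so the RNA profiles have no way to alter the inoculum. Trouble arises when a survey supplies the ratio, since roughly RNA-based proportions leave onion maggots surviving worse than germ-free larvae, while roughly DNA-based ones support normal survival. Findings on DNA versus RNA vary by lab, so a new recipe should start from DNA and be checked against controls like those planned here. This one is a working recipe, and only arithmetic remains.

The number of colony-forming units a strain contributes equals its density times its volume. When all densities are equal, its fraction of the inoculum equals its fraction of the volume. Each volume is therefore the total volume times that strain's parts, divided by 100.

At 1 mL per 100 eggs, the total is 4 mL. Grow the strains separately and adjust each to 10^7 CFU/mL in PBS. Combine 2.4 mL of Providencia, 0.6 mL of Lampropedia, 0.8 mL of Lactococcus, 0.04 mL of Koukoulia and 0.16 mL of Brucella, and inoculate the eggs.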